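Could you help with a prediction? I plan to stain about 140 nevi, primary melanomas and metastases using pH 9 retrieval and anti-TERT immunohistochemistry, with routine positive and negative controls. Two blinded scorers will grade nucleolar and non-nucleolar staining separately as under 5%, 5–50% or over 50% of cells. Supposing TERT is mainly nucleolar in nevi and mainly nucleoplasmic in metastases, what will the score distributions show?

I start from what the scorers will see, which is chromogen deposited wherever the detection reagents bind, converted into a percentage of positive cells. Could nonspecific sticking to nuclear structures produce or obscure the pattern? Nucleoli are dense, and pH 9 retrieval can raise background. To erase the predicted contrast, though, that background would have to rival the true signal in a large share of cells. General reagent sticking on that scale should show in the negative controls. Those controls don't exclude cross-reactivity of the primary antibody, but nothing here points to it. Without a real shift, I'd expect similar patterns across groups, or more visible nucleolar staining in metastases because their nucleoli are larger. Neither would mimic a move from nucleoli to nucleoplasm.

That size difference is my second thought. Small nevus nucleoli may be missed in a section, while prominent melanoma nucleoli can be called positive with only residual TERT or surrounding nuclear stain. Since the scores count cells rather than the share of protein in each compartment, this could soften the nucleolar decline. It would not remove the rise in non-nucleolar staining, which is graded separately.

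I also wonder about melanin, which resembles brown DAB. It is granular and cytoplasmic, so it should hinder nuclear scoring only in heavily pigmented lesions, where a red chromogen would help.

I therefore expect the distributions to follow the supposed biology. Nevi should have nucleolar scores weighted towards 5–50% and over 50%, with non-nucleolar scores mostly low. Metastases should shift towards over 50% for non-nucleolar staining and towards lower nucleolar categories, with some remaining positive for both. Primary melanomas will plausibly be mixed or intermediate, although the supposition doesn't fix their position. The clearest difference should be the higher non-nucleolar scores in metastases than in nevi.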